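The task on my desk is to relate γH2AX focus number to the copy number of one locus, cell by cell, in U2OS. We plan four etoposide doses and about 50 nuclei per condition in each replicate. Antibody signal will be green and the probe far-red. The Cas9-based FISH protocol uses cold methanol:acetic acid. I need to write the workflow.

Bleed-through is what people will ask about, but green and far-red are comfortably apart.

More interesting is that one assay's preparation looks fatal to the other's signal. Things that are already firmly assembled often endure more than expected. I remember that the exon junction complex, once shut around RNA, stays put in a detergent that removes looser proteins.

Bound antibodies might similarly outlast my acid step. If I assumed otherwise, I'd add formaldehyde and probably make the DNA harder for Cas9 to reach.

Order decides it here. Acid on unstained cells largely abolishes histone staining, but a completed stain can come through uncrosslinked with about the same number of foci. So I'll use methanol for 5 minutes at −20°C, primary overnight, secondary for an hour, and then 1:1 methanol:acetic acid for 20 minutes at −20°C. I'll choose thresholds after full processing, because contrast can weaken. This doesn't work in everyone's hands, so first I'll check that it reproduces the methanol-only response at 0, 1, 10 and 100 µM.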